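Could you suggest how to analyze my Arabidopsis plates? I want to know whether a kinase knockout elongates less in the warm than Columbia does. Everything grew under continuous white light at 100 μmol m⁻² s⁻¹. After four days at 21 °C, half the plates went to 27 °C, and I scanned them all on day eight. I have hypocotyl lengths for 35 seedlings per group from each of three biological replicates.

Your seedlings spent four days cool before being warmed, and that suits your lighting. Without long nights, an intensity of 100 suppresses the response when warming starts at germination, because CRY1 masks it in young seedlings. On your schedule, wild type should respond very strongly, so keep these conditions and do the standard comparison.

From the mean lengths in each replicate, calculate 100 × (L27 − L21)/L21. Divide the knockout's value by Columbia's. A ratio consistently below one indicates a smaller proportional response. Include absolute lengths, since tall cool controls lower the percentage.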